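A bioinformatician would naturally assume that identical training files make a fair test of two gene finders. Yet including long stretches of DNA around each training gene can hurt one program and spare the other, for unknown reasons. Uniform inputs can impose unequal burdens.

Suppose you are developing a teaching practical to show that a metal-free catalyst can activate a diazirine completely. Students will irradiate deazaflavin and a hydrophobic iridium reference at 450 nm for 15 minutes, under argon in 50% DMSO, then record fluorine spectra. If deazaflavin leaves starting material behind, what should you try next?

Look for a setting that is shared despite differing needs, because it can make a capable candidate seem mediocre.

| Role | Gene finding | Practical |
|---|---|---|
| Shared setting | Long flanks | 50% DMSO |
| Unharmed candidate | Tolerant program | Iridium |
| False verdict | The other program is poor | Deazaflavin cannot finish |

The mechanism must be learned separately: light-driven conversion of DMSO to dimethyl sulfone makes deazaflavin decompose faster. Switch its vials to phosphate-buffered saline, with 10 µM catalyst, 100 µM diazirine and only 2% DMSO from the stocks. Keep the argon and lamp unchanged, and leave the iridium reference in its original solvent.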